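Sulfuric acid hydrolysis is meant to turn a cellulose powder into sugars that can be measured. Some coarse grades remain partly undissolved after the standard hour, probably because their tight packing slows the acid's entry, and glucose reads low. An assay counts only the portion that its reagents can get at.

**Exercise.**

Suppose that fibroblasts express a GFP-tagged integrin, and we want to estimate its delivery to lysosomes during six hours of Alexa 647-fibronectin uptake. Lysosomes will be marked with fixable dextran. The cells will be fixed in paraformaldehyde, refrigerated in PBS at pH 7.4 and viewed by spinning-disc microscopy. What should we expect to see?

**Solution.** The molecules being counted are again enclosed, so limited access would lower the count. The lysosome resembles the coarse grain, and PBS is the liquid that must get in, since GFP is dim until neutralized. We may therefore see bright fibronectin with little GFP, even if both proteins arrive.

This is a suspicion drawn from endothelial cells, where lysosomal GFP can stay masked through fixation and neutral storage, possibly by trapped acid. Before inferring that integrin was recycled or digested, open the membranes of a parallel dish with saponin, at 0.25 mg/mL in neutral PBS for 20 minutes at room temperature. Hold the imaging settings constant and compare dextran-positive compartments. Masked GFP should brighten, whereas digested GFP cannot.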